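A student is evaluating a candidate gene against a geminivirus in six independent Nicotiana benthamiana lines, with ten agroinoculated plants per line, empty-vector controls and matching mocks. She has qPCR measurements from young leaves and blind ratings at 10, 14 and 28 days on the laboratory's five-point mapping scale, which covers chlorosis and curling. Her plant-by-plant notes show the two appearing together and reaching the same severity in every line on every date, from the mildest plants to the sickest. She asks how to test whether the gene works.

Keep the combined rating and compare each line with the empty-vector controls. The justification follows from how a rating arises.

Let a plant carry viral load V, with chlorosis C(V) and curling K(V) each expressed from 1 to 5. A scorer who assigns a grade according to the worst visible damage records approximately S = max(C, K). A gene that reduces load by a factor F changes this to S = max(C(V/F), K(V/F)).

Now suppose the symptoms respond differently, perhaps because one needs less virus, although that explanation is unproven. Chlorosis could fall almost to 1 while curling stays near its control value. Then S equals K and barely moves, even when F is ten or more. In that case the rating conceals resistance, and each symptom must be analysed separately.

This concealment requires C and K to diverge. The student's notes show that they agree in the transgenic lines themselves, at all dates and severities. Substituting C = K gives S = C = K. The combined rating therefore loses nothing, and splitting it would only repeat the same test.

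The analysis proceeds as usual. First, compare each line's ratings with those of the controls at each date by Mann–Whitney test, since the grades are ordinal, and correct for the multiple comparisons. Second, calculate F as control load divided by line load, and check that lower ratings accompany lower loads. Third, repeat the experiment, including a bacteria-free inoculation such as bombardment, because a gene that merely hindered Agrobacterium would also lower both measures.

Finally, conclude that the gene confers resistance if independent lines reproducibly have lower ratings and less virus. Lower ratings with F near 1 suggest tolerance. If neither measure changes, verify the splice isoform and protein accumulation before rejecting the candidate.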